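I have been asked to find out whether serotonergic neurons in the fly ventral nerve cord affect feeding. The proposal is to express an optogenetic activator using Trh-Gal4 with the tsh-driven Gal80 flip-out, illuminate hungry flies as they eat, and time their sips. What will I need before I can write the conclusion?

I need a list of the cells I am switching on. The cross is designed to give cord expression alone, but this flip-out also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain. Activating it lengthens sips in day-starved males on 5 mM sucrose, and it would be easy to hand the cord all the credit.

Can I dismiss so few cells? No. The SEL cells resemble sugar-responsive neurons in position, and they might promote feeding, though that idea has yet to be tested.

So I'll image the tagged activator in the brains and cords of several flies of my feeding genotype. The full driver will be my positive control and activator-free siblings my background, all at one set of microscope settings. That tells me which cells are labeled. Learning which of them change sipping would take separate manipulation of the groups.

Until I have done that, I will report longer sips as an effect of activating the cord, SEL and PLP neurons together.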